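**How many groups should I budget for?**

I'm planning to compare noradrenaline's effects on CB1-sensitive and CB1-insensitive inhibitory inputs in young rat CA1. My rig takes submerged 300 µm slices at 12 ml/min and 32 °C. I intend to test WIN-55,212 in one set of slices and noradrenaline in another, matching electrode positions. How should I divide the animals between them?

**Best answer**

Splitting the measurements presumably reflects a belief that one treatment spoils the sample for the other. Lipophilic drugs do linger after long exposures, probably through tissue loading, but that needn't hold for an exposure just sufficient to classify. By treating WIN as irreversible, you lose the identity of every input given noradrenaline. Electrode position won't supply it reliably, and mixing the classes will shrink any difference, however many animals you use.

Budget for one main group receiving both drugs. Under your conditions, a two-minute pulse of 1 µM WIN lowers sensitive inputs by about 40%, and they can recover after around five minutes of plain wash. Allow twelve minutes for baseline, pulse and wash before noradrenaline. Recovery data are sparse, so reserve spare slices, and accept only inputs that return stably to baseline.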